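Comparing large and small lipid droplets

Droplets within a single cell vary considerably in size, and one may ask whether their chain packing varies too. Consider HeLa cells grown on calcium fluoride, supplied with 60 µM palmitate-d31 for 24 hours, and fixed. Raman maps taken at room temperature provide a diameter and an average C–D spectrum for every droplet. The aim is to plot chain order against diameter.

Choose standards by band shape rather than chemical resemblance. These droplets can give a narrow, ordered band that palmitic acid-d31/oleic acid standards miss, whether liquid or rich in palmitic acid. Mixtures of the phospholipids DPPC-d62 and DOPC span almost all the shapes found in such cells. Measure dried films at DOPC/DPPC-d62 ratios from 0 to 8, interpolate the normalized spectra, and plot each droplet's best-fitting ratio as its order index. Values near zero are normal. Confirm the match by overlay, and mark droplets peaking below pure DPPC-d62 as beyond the calibration.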